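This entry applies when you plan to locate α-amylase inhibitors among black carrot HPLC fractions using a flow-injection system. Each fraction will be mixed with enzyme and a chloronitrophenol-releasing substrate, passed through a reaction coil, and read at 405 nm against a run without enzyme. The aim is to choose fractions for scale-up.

1. Quantify each fraction's anthocyanin so that doses are comparable. Allow an hour at assay pH and screen at no more than 50 µM, as the pigments themselves absorb at the detector's wavelength.

2. Save fractions whose corrected peaks match or exceed the control. Even purified black carrot pigments can look inactive by absorbance and inhibit by calorimetry at a higher dose.

3. Pass 0–35 µM chloronitrophenol through the detector with and without each fraction, at working dose and equal pH. Labs have reached different results, and if your fraction strengthens the product's signal, the enzyme-free run will miss it.

4. Test all saved fractions by calorimetry, whatever step 3 shows, because heat gives a rate independent of absorbance. Hold about 1 mM substrate at 37 °C with and without 100 µM anthocyanin, add enzyme in one injection to about 5 nM, and record to baseline. Reduced early power with a delayed finish identifies an inhibitor.

5. Run cyanidin-3-glucoside and the optical hits identically to put everything on one scale. Scale up the strongest inhibitors at that dose.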